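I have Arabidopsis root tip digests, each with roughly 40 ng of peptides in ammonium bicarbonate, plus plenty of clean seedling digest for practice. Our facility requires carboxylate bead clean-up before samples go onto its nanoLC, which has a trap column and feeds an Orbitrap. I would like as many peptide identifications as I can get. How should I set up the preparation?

The most useful change is to add polyethylene glycol (PEG) before the beads. Plain clean-up loses scarce peptides, probably by adsorption, and PEG can more than compensate despite its reputation as a contaminant. SDS is a risky carrier, since percent levels that work at 250 ng ruin runs near 10 ng.

1. Blend PEG 200, 400, 600, 3000, 4000 and 8000 equally into a 2% aqueous stock.
2. Bring 14.25 µL digest to 0.1% PEG with 0.75 µL stock.
3. Mix in 6 µL washed 1:1 hydrophilic and hydrophobic beads (50 µg/µL), then 399 µL acetonitrile.
4. Rest the tube for 5 minutes, magnetize for 2, aspirate, and wash twice using 500 µL acetonitrile.
5. Elute twice using 54 µL of 2% acetonitrile, pool, and centrifuge for 10 minutes at 20,000 × g.
6. Concentrate the supernatant and acidify it, with 0.001% PEG 20,000 present at injection.

Rehearse on 40 ng seedling aliquots, with three each at 0, 0.01 and 0.1% PEG and three left unprocessed. Any edge for 0.1% is tentative, so keep the lowest dose that delivers the whole gain. Going up to 1% can reduce identifications.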